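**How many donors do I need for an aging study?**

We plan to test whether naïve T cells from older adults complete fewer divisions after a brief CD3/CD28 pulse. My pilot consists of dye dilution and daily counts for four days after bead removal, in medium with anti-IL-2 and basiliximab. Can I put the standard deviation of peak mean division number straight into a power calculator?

That deviation may largely reflect noise, because blockade alone leaves few cells alive at the plateau. Rerun the pilot with 31.6 U/mL IL-2 alongside anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). This exceeds neutralizing capacity but rescues survival without lengthening division. Weight each generation i by its live count divided by 2^i, and base your power calculation on the peak weighted mean.

The evidence is narrow, so confirm in both age groups that survival improves while division matches countable antibody-only wells. Keep plain-medium wells too, as supplemented cultures can hide survival differences between donors.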